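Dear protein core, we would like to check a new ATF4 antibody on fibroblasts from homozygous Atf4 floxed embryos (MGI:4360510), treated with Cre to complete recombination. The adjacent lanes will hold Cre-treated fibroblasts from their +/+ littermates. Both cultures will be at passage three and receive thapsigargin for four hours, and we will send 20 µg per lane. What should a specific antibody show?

Your blot depends on a contrast with a reference, and contrasts shrink when the reference shares the treatment's effect. Virus-like particles lacking their envelope protein, for instance, can stick to bacteria, probably through sugars, so subtracting them understates specific capture.

Your allele can cause similar trouble. Its cassette disrupts the first splice donor, making Cre-negative homozygotes ATF4-deficient already. But the insertion has to be present in the reference cells to lower their signal, and your +/+ cultures don't carry it. When the other culture lost its ATF4 is irrelevant to testing an antibody.

Send the samples as planned. Expect an ATF4 band in the +/+ lanes and none in the recombined lanes.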